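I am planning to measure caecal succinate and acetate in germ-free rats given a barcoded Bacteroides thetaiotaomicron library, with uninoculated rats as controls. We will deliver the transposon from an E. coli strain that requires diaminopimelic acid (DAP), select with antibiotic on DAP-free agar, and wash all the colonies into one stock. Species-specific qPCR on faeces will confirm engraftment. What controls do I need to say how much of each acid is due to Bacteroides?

The control that matters most is a direct search for E. coli. It can show up in faecal DNA from germ-free mice fed only a Bilophila wadsworthia library made with MFDpir, presumably through donor cells outlasting selection. That is reason to check your pool too. E. coli can make and consume both of your acids, while a Bacteroides qPCR will be positive whether or not it is there.

Start with the suspension you will actually dose. Spread a known volume on LB with DAP and on LB without it, and incubate in air to exclude Bacteroides. Include your donor strain, which should grow only on the supplemented plate. Test any colonies by PCR for a marker your donor carries, such as pir.

Should you recover donor, postpone dosing. If it expresses the transposon's resistance gene, DAP withdrawal was the only barrier it faced. A second, unrelated counterselection may clear it, and gentamicin is a candidate if your donor is sensitive, since Bacteroides tolerates it. Repeat the plating to find out.

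Next, put weighed faeces from the library rats through the same plates, early in colonisation and at harvest. You can also profile faecal DNA by shotgun sequencing, which registers dead cells as well as live ones. For each species, estimated cells per gram equals its relative abundance times total cells per gram by flow cytometry. Even an accurate E. coli load will not tell you its share of the succinate, so do not try to subtract it.

With no E. coli in either the dose or the rats, analyse the acids as planned and state your detection limit. Untested rats should be described as library recipients in which donor carryover remains unexcluded. If you do find E. coli, present the values as coming from a mixed exposure, and assign the differences to B. thetaiotaomicron only after reproducing them with a pure culture or a verified donor-free pool.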